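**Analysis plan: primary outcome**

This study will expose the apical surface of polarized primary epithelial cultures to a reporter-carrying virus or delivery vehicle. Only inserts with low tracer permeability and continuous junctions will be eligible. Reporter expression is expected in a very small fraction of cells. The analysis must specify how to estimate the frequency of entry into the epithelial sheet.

The customary estimate comes from flow cytometry or a count of the uppermost layer, but both treat cells lying on the sheet as members of it. Such positives occur in sealed tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, so we will check for them in our system.

Confocal stacks of nuclei and ZO-1 will span the culture's whole height. After excluding any donor cells and delineating the monolayer blind to reporter, we will assess each positive in XZ and YZ. The outcome will be the percentage positive among cells sharing the junctional belt. Overlying and indeterminate cells will be tabulated separately.

Overlying positives may be pre-existing unpolarized cells, yet dismissing them could understate entry, since airway epithelia expel cells infected with rhinovirus or measles virus. We will therefore count overlying cells on unexposed inserts, image earlier harvests and screen apical washes.

If positives are integrated, bulk counting will be retained. Overlying positives will be attributed to entry where the controls favor an origin within the sheet followed by expulsion.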